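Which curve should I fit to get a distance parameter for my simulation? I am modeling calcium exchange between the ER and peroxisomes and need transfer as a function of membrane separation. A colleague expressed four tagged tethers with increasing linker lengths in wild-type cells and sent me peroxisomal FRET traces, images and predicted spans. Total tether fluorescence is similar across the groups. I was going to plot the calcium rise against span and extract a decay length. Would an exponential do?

Hold off on fitting, because those points may differ in much more than separation. Swapping linkers can change the share of tether that reaches peroxisomes and whether the organelles gather beside the nucleus. Your decay length would absorb both effects despite equal total fluorescence. Meanwhile, native ACBD5 contacts may flatten the curve by supporting uptake with every construct.

Ask your colleague to repeat the series, including a non-bridging control, with both control and ACBD5 siRNA, and to verify depletion by immunoblot. Tethers that all enhance uptake in wild-type cells may restore it very unequally.

Using an organelle mask from the sensor image, extract each cell's peroxisomal tether intensity and mean peroxisome distance from the nucleus. Fit rise against tether, depletion and their interaction, with transfections as replicates. Then see whether the differences survive within shared ranges of intensity and position. That restriction is an untested precaution, so show both analyses.

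A distance parameter also needs gaps measured by electron microscopy, with comparable contact extent and cytosolic responses. Until then, run your simulation across a range of assumed decay lengths.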